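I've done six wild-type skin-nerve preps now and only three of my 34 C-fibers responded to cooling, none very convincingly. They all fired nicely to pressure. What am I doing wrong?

My best bet is that the endings aren't getting as cold as you think. Good pressure responses suggest healthy tissue, and most mechanosensitive C-fibers respond weakly or not at all to moderate cooling, but with strong cooling I'd expect a third or more to fire at least a few spikes.

Check this first by putting a fine thermocouple on the receptive field during your usual stimulus. Chilled buffer warms in the tubing and mixes with the bath. Aim to go from baseline to about 4 to 5°C within 30 to 60 seconds, then hold for 20 seconds. Isolate the field with a ring sealed with petroleum jelly, remove the warm fluid inside, and use short, insulated tubing flushed to waste just beforehand.

If the temperature is right, the next suspect is your search. Finding units by prodding misses the most convincing cold receptors, which are sparse and often mechanically insensitive. Search electrically, with brief squirts of cold buffer or by passing a 1 cm³ ice cube slowly just above the corium, and listen for activity that stops on warming. Keep cold-found units out of your percentage of responders, since they would inflate it. Their spikes can be tiny and change shape in the cold, so also check your existing raw traces for responses the sorter rejected.

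Less likely, the endings are adapted by a cool bath or repeated testing. Hold the skin at 33 to 35°C, since some thresholds lie near 32°C, with enough flow to rewarm it quickly. Leave five minutes between cold trials, and test cold before noxious heat or repeated strong pressure.

On the next prep, verify the temperature, then search with cold. Finding briskly firing units, whether or not they respond to pressure, suggests your search was missing them. If you find none, try 100 µM menthol with cooling at the end to bring out TRPM8-expressing fibers. Should the yield stay too low for your project, calcium imaging of dorsal root ganglion neurons samples far more cells.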